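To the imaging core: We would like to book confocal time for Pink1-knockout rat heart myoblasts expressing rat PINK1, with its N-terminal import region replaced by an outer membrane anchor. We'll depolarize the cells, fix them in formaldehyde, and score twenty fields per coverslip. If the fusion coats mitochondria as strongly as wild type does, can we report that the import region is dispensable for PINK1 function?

Reply: Your images would capture one milestone, and your conclusion covers the whole process. Because a later step can fail without disturbing an earlier one, that substitution inflates success. Pancreatic organoid cultures show the pattern: leave two differentiation drugs in throughout, and the old duct markers fade reassuringly while digestive enzyme expression lags. Nobody knows why.

A bright mitochondrial rim could give you similar false comfort, so that you declare an essential region unnecessary. Human PINK1 on an OPA3 anchor can be plentiful yet phosphorylate neither ubiquitin nor Parkin detectably after depolarization, probably for want of engagement with the TOM import complex. Not all labs find anchored fusions inactive, and for rat we can only suspect it.

Please pair the session with a phospho-Ser65 ubiquitin blot, since even Parkin recruitment images may not predict phosphorylation. First confirm that your fragment runs from the counterpart of human Ile111 to the C-terminus, keeping the helix needed for activation. Then compare your fusion, wild type, a kinase-inactive mutant and the same fragment behind an HSP60 presequence, starting with vehicle or 10 µM CCCP for three hours. If the import route matters, wild type and the HSP60 version should give a signal while yours gives little or none. If yours is positive too, check that it stays so at wild-type expression before calling the region dispensable.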